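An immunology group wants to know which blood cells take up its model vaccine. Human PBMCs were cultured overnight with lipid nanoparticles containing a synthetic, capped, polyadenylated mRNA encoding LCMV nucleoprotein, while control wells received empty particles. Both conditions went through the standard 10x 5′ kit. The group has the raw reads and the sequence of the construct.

A molecule is counted only if it is primed, barcoded and matched to an annotated gene. Priming comes into doubt when an arenavirus vector makes the nucleoprotein RNA, because that RNA has no tail, although oligo-dT captures it nonetheless. Here the message is polyadenylated, so ordinary tail priming applies and that doubt never arises. Barcoding follows as it does for host messages.

That leaves only annotation. Add the construct to the reference as for any transgene, align both conditions, and confirm that controls are negative. For each cell type, divide construct-positive cells by all cells.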